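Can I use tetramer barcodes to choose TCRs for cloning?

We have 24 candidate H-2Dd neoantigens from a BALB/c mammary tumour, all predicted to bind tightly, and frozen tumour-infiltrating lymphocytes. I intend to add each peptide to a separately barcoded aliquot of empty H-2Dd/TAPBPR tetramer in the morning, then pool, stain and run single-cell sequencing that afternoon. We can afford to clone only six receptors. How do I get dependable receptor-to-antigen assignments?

Load each peptide overnight at 4 °C, and confirm that TAPBPR has gone before you pool anything. A barcode identifies an antigen only while its tetramer carries the intended peptide.

Even tight binders load slowly onto chaperoned H-2Dd. After an hour, TAPBPR remains bound, and no amount of spin washing removes bound protein. It can then catalyse peptide swapping within your pool, potentially sending you after the wrong receptors. Incomplete loading also raises the staining EC50 around 2.5-fold, so you could overlook weakly stained cells. That figure rests on a single peptide, and your candidates may behave differently, which is a reason to check every tube.

1. With the biotinylated barcodes already attached, give each aliquot a tenfold molar excess of its peptide over MHC monomer and leave it overnight at 4 °C. Don't count on extra peptide or warmth to save time.
2. Block spare streptavidin sites with a tenfold molar excess of biotin for an hour at room temperature.
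3. Wash each specificity on its own 100 kDa spin filter with about 1,000 volumes of PBS.
4. Compare each retentate with a no-peptide control by SDS-PAGE. Heavy chain, β2-microglobulin, streptavidin and any fluorescent protein should remain, while the 45–50 kDa TAPBPR band should vanish. Where it persists, extend loading, confirm that the predicted binder really binds, then rewash and recheck.
5. Combine only the clean preparations. Keep them at 4 °C for up to three weeks.
6. Titrate a known specificity, made in parallel, on cognate cells against refolded and irrelevant-peptide tetramers. One saturating dose can conceal poor loading.

H-2Dd can also hold TAPBPR while carrying peptide. If that stalls your library, consider the α3 mutation M228T, but validate its staining first. Then choose your six receptors from clonotypes whose cells consistently carry the same barcode.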